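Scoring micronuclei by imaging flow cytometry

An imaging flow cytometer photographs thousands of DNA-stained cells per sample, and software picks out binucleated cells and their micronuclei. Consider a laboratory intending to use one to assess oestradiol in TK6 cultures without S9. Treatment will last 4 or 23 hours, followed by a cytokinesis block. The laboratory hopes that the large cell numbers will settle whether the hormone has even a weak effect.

The longest oestradiol treatment in this design stops at 23 hours. TK6 cells are negative for micronuclei after that exposure, as they are after 4 hours, whereas 48 hours gives a positive at concentrations of 40 µM or more. Collecting more images improves precision, but the instrument can only count micronuclei that have formed by harvest.

The correction belongs in the culture stage. Include vehicle and 40–60 µM oestradiol cultures treated for 48 hours, then transfer them to compound-free medium with cytochalasin B (4.5 µg/ml) for 23 hours. Fix, stain and acquire them with the same settings as the other samples. Count companion cultures grown without cytochalasin B, and accept concentrations at which they achieve more than about half the control's population doublings. Toxicity rises only slightly with the additional day.

How far this behaviour extends to other chemicals is uncertain, so the routine schedules should stay in place where nothing indicates a slow response. For oestradiol, acquire the 48-hour samples before drawing a conclusion.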